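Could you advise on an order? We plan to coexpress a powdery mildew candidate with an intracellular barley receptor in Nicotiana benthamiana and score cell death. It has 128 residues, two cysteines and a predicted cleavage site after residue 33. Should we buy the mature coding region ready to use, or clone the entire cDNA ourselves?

The purchase commits you to a single deletion, and removing one function often disables another that shares its parts. Legionella lacking an export adaptor, for instance, also lose a core secretion component in stationary phase, so export failures get misattributed.

Your cut should only stop secretion, but might also destabilise the protein or spoil recognition, making a true match look negative.

Clone the entire cDNA. In rust, a distant predicted cut can erase a response that survives with four extra residues or the whole signal peptide, while other effectors fail uncut. For mildew this is a suspicion, so check it by comparing full length with deletions of 20, 25, 29 and 33 residues, in one vector, each with and without the receptor.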